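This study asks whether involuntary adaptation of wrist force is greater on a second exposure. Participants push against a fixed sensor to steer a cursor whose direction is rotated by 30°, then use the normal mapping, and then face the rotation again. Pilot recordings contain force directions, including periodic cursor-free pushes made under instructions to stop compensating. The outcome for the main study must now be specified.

Pushes that require briefly dropping a strategy can retain part of it, and strategy is much larger early in relearning, so they can falsely indicate implicit savings. We will therefore record intended direction before every push in both exposures and analyse force angle minus reported aim. About ten final no-feedback cycles, directed at the target, will corroborate each estimate. Tests will be two-sided. Since feedback in washout reduces subsequent adaptation, we will assess any decrease against previously unexposed participants with equivalent practice on the normal mapping.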